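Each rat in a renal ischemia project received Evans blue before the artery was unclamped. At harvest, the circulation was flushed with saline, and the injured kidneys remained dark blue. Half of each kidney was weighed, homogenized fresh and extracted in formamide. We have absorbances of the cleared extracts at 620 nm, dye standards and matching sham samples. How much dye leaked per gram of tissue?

Leaked Evans blue can escape detection when thin paraffin sections are viewed in brightfield, and mapping it then calls for albumin immunostaining. Here the dye was extracted from fresh bulk tissue, so the usual calculation applies.

Within the linear range, absorbance rises in proportion to dye concentration. Concentration therefore equals blank-corrected absorbance divided by the standard curve's slope. Multiplying by extract volume gives dye mass, so:

Dye per gram = concentration × extract volume / tissue mass.

Flushing removes most circulating dye, so the excess over shams estimates leakage.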